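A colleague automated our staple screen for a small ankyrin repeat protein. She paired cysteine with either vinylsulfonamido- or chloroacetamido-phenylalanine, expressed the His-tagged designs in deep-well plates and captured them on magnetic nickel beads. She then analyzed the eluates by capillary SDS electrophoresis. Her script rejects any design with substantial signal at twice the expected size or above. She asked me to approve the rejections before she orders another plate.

I would hold the order. Beads and capillaries change the handling, but the samples are still His-tagged and nickel-purified. With either electrophile, that route can give dimers and larger species at perfectly usable positions, and the script cannot tell these from poor designs.

She should put a TAA codon before the tag in the rejected constructs and replace the beads with ion exchange filter plates. If the protein is acidic, an anion exchanger at a tolerated pH above its isoelectric point is appropriate. She must now watch for amber-truncated chains, which a C-terminal tag would have excluded. The eluates should sit overnight at about pH 8.5 to encourage closure before going into the capillary.

Monomer peaks then need checking by mass. Closed chloroacetamide staples lose 36 Da, while open vinylsulfonamide designs gain 57 Da on treatment with iodoacetamide.

This precaution comes from qualitative experience with myoglobin, and the roles of tag, resin and buffer remain unresolved. A few wells processed the old way will tell her how much the route matters for her scaffold.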